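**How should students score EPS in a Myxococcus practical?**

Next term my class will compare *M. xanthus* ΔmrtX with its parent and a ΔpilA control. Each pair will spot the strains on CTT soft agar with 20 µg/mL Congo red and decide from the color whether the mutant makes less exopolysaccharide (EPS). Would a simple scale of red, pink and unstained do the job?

That scale could mislead them. Even at 20 µg/mL, Congo red suppresses ΔmrtX more than its parent, so students may score scanty growth as low EPS. With calcofluor white or trypan blue, this mutant shows no EPS defect.

Give each pair one plate containing 20 µg/mL trypan blue and one with no dye. Make the first worksheet question, "Does each strain grow about equally well on both plates?" When the answer is yes, have them score the mutant's blue color against the two controls.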